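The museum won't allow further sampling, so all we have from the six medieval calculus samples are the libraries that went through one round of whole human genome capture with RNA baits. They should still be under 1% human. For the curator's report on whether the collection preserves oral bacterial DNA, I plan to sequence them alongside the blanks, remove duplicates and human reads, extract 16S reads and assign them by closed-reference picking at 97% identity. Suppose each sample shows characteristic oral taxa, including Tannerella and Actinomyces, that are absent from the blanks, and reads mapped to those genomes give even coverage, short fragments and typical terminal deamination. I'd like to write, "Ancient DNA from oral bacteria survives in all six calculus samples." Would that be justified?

The claim concerns the survival of ancient oral bacterial DNA in each sample. If true, it predicts oral taxa, reads spread across their genomes, short fragments and terminal deamination, all of which are supposed here. The question is whether anything else could produce that combination.

Human capture could distort the bacterial proportions, since carry-over may depend on sequence and fragment length. However, libraries that remain under 1% human still consist overwhelmingly of non-target molecules, and selection cannot create bacterial sequences. Any bacterial material introduced with the baits would be modern and would not explain genome-wide ancient damage. Capture bias would matter for a claim about abundance, but none is made.

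Short 16S reads can be misassigned at 97% identity, and closed-reference picking misses organisms without a close reference. Missed taxa do not undermine those detected. Misassignment is more serious, because soil relatives of Actinomyces could also carry damaged DNA. Their reads, though, would tend to pile up in conserved regions. Even coverage across the genomes of several characteristic oral taxa, including the host-associated Tannerella, is not what that alternative predicts.

Modern oral contamination from handling could supply the right taxa and escape the blanks, but it would not account for short fragments with typical terminal deamination in the reads mapped to those same organisms. Laboratory contamination or index misassignment from one well-preserved sample could supply damaged reads, but leakage sufficient to give this pattern in all the others should also appear in the blanks sequenced alongside them, where these taxa are absent.

No plausible alternative explains all the observations together, and the sentence claims neither a complete community nor its original proportions. The analysis can proceed as planned, and given those results in every sample, it is justified to write, “Ancient DNA from oral bacteria survives in all six calculus samples.”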